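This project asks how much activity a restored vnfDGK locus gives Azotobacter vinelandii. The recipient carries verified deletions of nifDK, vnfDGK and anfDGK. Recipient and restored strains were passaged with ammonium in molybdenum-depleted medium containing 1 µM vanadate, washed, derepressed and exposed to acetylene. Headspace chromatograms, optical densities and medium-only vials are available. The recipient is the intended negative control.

The recipient lacks nifDK as well as both sets of alternative structural genes, which makes it a sound negative control. Trouble arises when only vnfDGK and anfDGK are removed. Under Mo depletion with vanadate, such a strain builds up NifDK, possibly containing FeV-co, and may release as much ethylene as its parent with a similar share of ethane. Our recipient has no NifDK to build up, so the standard comparison stands.

1. Convert peak areas to nmol using gas standards, and subtract the medium-only values to remove impurities introduced with the acetylene.

2. Calculate each rate as nmol ethylene / (minutes × culture mL × OD600).

3. Confirm that the recipient lies near background, and report an upper limit if its signal cannot be quantified.

4. Estimate the difference between restored and recipient strains, with a confidence interval based on independent cultures.

We will attribute that difference to the restored vanadium nitrogenase. Ethane will be reported as a percentage of ethylene, together with its detection limit.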